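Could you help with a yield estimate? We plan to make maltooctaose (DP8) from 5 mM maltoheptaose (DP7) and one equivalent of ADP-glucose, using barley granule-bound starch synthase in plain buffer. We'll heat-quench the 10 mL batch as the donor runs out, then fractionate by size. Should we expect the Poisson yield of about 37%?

Your target is an intermediate that the same catalyst can consume. Poisson statistics give every chain an equal chance of extension, but an intermediate that reacts faster than its precursor is drained as it forms.

DP8 is in just that position. This enzyme looks distributive on short chains, but at DP8 its activity rises almost threefold, and it appears to start adding several units per encounter. The reason is unknown. Expect less DP8 than you calculated, with more leftover DP7 and much of your donor spent on a long tail.

Before committing the batch, measure relative rates on each available length at equal, subsaturating molarity, and build a distributive model from them. A DP7 pilot alone would confound faster reuse with repeated addition, so run small time courses on DP8 and maltotriose. Compare both with the model at equal glucose incorporation. If their tails outrun it, allow for processive extension too when choosing your donor amount and batch size.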